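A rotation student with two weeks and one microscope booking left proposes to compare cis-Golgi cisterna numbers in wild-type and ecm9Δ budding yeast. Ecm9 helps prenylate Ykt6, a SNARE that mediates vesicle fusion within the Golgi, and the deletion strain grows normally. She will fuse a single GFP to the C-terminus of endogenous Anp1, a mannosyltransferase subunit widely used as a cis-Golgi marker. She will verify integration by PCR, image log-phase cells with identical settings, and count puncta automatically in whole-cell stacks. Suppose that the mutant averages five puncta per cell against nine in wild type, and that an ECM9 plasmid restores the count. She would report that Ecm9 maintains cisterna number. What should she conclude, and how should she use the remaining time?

Five against nine is a large difference, and the plasmid rescue makes a stray mutation an unlikely cause. Identical settings and whole-cell stacks deal with most acquisition bias. Normal growth doesn't argue against the result either, since yeast can tolerate considerable Golgi disturbance. So I believe that Ecm9 affects the number of detectable Anp1-GFP spots. But is that the number of cisternae?

Anp1 stays in the early Golgi by being recycled in vesicles as cisternae mature. Those vesicles must fuse, and Ykt6 is part of the fusion machinery. The deletion could therefore disturb the very process that puts her marker where she expects it. If Anp1 is stranded in vesicles or lost to the vacuole, cisternae could become too dim to count while remaining present. Restoring ECM9 would restore the spots too, so rescue cannot separate these explanations.

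I also wonder about the tag. Anp1 works in a protein complex, and a GFP fusion that is harmless in wild type might impair its retention when recycling is already weakened. PCR establishes correct integration, but says nothing about that. Lowering the detection threshold wouldn't settle things, because a cisterna without marker stays invisible. Tagging Mnn9 would be little better, since it belongs to the same complex.

What I need is a marker that reaches early cisternae another way. From my knowledge of yeast, Grh1 is a reasonable choice because it attaches from the cytosol, although it also sits near ER exit sites and is an imperfect proxy. Two weeks should be enough to tag it in both backgrounds, leaving Anp1 untagged, and image those strains beside the originals in her one booking.

If Grh1 counts also fall, fewer cisternae becomes a credible reading. If they hold, the result points to Anp1 localization or its tag. I lean towards a marker effect, though not strongly. For now she should conclude only that ecm9Δ cells have fewer detectable Anp1-GFP puncta, and spend the remaining time on that independent comparison.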